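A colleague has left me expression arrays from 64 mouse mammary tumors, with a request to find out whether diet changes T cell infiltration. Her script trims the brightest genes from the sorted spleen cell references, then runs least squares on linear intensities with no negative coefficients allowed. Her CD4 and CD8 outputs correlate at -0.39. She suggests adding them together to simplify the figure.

Merging now could waste recoverable information. Trimming spleen profiles misses genes that soar only in tumors, and squaring their residuals lets them trade CD4 signal against CD8.

I will collect the brightest remaining signature gene from each tumor, strike the whole collection from both matrices, and fit again, continuing until r rises above -0.3. The diet comparison gets those new values. I will merge only if r stays down or I exhaust the subset markers.

I must log the lost genes and both correlations. Reaching my own cutoff validates nothing, so I will request staining.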